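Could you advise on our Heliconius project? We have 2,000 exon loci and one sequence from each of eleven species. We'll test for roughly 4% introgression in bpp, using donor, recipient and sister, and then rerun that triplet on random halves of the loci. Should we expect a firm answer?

Your replication changes the data but preserves the analytical setup, and uncertainty from a setup stays invisible until you alter it. In brain imaging, the network layer best matching an auditory region can repeat across listeners, yet shift under another comparison metric. Your halves are the listeners, and your species and model are the metric. They may agree beautifully on an event that is far from secure.

With one sequence per species, a decisive result this small can vanish, or return, as species and other gene-flow events enter the model. How often is unknown. Launch all eleven species first, using those halves. Also run alternative triplets and sets of about five. Fit the larger sets with and without major events elsewhere. Claim introgression only if Bayes factors above 100 persist, and call any disagreement unresolved.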